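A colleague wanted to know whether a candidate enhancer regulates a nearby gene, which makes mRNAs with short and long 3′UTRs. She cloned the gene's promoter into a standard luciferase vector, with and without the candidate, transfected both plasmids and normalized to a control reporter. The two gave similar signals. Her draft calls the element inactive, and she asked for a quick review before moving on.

The draft can claim only that no transcriptional enhancement was detected. An enhancer can also increase mature mRNA by improving cleavage at a weak polyadenylation site. Her vector's SV40 site already processes nearly every transcript, so that gain would be invisible.

She should remake both plasmids, replacing the SV40 site completely with about 100 base pairs around the gene's proximal site, including its upstream and downstream processing elements. A whole UTR would add stability effects. After equimolar transfection, the enhancer's fold effect with the proximal site, divided by its fold effect with SV40, estimates the processing effect. She should report both fold effects too, since a drop with SV40 inflates the quotient.

To confirm a gain, she needs reduced read-through from linearized plasmids, with unchanged mRNA stability and start site. She should then perturb the endogenous enhancer and measure isoforms alongside total mRNA, both at rest and with its transcription factors activated. Evidence for this mechanism covers very few enhancers, so hers may still prove inactive.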